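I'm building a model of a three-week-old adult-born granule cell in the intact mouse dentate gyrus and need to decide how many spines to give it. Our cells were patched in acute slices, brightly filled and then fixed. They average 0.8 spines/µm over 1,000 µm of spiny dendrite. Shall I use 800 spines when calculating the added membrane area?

Using 800 could leave out nearly half the spines. Immature granule cells handled this way can show much lower densities than perfused ones, regardless of brightness or the gains seen in CA1 slices. Divide by a provisional factor of 0.56, giving about 1,400 spines as a perfusion-equivalent estimate. That factor is poorly pinned down, so also run the model with roughly 1,100 and 2,000 spines, corresponding to factors of 0.75 and 0.4. Better still, count well-labeled cells of matching age and layer in perfused mice and use that density directly.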